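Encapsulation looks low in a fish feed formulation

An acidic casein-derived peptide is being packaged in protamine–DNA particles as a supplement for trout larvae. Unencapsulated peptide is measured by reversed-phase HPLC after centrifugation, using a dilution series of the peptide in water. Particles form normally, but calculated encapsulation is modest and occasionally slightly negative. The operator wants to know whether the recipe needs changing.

Check the assay before reformulating. Part of an acidic peptide can stick within the HPLC and come off during the next injection, especially at high concentration without protamine. Aqueous standards then lose more than supernatants containing leftover protamine. The flattened curve overstates free peptide and can push encapsulation below zero. Even ramping to 98% acetonitrile may not cure it.

To diagnose this, inject the most concentrated standard, a protamine-only blank, the same standard with 75 µg/mL protamine, and another such blank. Peptide in the first blank but hardly any in the second points to this cause. Correct it as follows.

1. Clear the samples of particles before adding anything, since extra protamine may change binding. Try about 21,000 g for two hours at 4 °C, move the supernatant to a fresh tube and repeat.
2. Make two independent sets of aqueous standards with four or more levels.
3. Put 10 µL of 1.5 mg/mL protamine into 190 µL of every standard and every supernatant. This is the essential step. Do not skip samples that already contain protamine, because each vial needs enough.
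4. Look for turbidity. If a precipitate forms, try acidifying fresh portions before the addition, then validate again.
5. Separate on C18 with 0.075% TFA and a 15-minute gradient of roughly 3.5–66.5% acetonitrile, reading at 215 nm. Run standards first and last. Do not proceed if protamine overlaps the peptide.
6. Fit the curve to concentrations before the addition. Encapsulation (%) is 100 × (1 − free/total applied).

Treat 75 µg/mL as provisional: its support is qualitative, from a single peptide and system, and the mechanism is unproven. Confirm that a known peptide addition is recovered from real supernatant and that response is flat up to the most protamine any vial will hold. Raise the dose if response keeps growing or blanks still show peptide.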